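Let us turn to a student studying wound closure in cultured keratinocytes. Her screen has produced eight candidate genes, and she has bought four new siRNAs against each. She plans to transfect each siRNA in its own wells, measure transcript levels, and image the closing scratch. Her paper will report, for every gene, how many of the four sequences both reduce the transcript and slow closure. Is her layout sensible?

Separate wells can be wasteful when all you want is a gene ranking. There, a four-siRNA pool run in duplicate can do comparably with a quarter of the wells, although labs report mixed results and you should compare formats on a subset of your own genes.

But notice what she will report: how many sequences agree. She is validating hits, and a pool would hide whether one sequence or all four caused the effect. Her layout is right. She should keep them separate and compare each with the nontargeting control.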